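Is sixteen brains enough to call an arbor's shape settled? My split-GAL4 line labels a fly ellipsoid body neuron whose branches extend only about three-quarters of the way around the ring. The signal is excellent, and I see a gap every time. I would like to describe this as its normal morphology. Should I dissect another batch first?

Find the same neuron with a driver sharing neither hemidriver, keeping your reporter and protocol, or in electron microscopy from another genotype. Identify it by soma, tract and other arbors. A line can apparently truncate the cells it labels, so another bright batch could simply repeat the defect. Evidence for this is thin, so also check whether known types are shorter in your line than elsewhere. Accept the gap if the independent source reproduces it, and use the full ring if it shows one. Until then, report the gap as line-specific.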